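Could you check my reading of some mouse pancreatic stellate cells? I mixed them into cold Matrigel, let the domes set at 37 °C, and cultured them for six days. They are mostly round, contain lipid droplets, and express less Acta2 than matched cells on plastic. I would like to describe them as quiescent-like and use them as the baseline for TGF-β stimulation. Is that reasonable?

Yes, go ahead. Roundness can conceal dying stellate cells when a gel is cured around them with LAP and 405 nm light, probably because of radical damage. That is when N-acetylcysteine pretreatment helps. Your domes set by warming, without radical chemistry, so you have no reason to add it.

Rounding, lipid storage and reduced Acta2 together support a quiescent-like state. Assign matched domes to TGF-β or vehicle, keep your routine viability check, and compare activation markers at the same time point.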